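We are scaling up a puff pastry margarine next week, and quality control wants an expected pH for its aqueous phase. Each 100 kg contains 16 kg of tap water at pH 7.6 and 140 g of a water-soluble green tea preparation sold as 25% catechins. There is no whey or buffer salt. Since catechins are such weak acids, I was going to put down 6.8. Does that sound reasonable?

Your figure could be over two units too high. Three quarters of that preparation is something other than catechins, and it may include enough stabilising acid to overwhelm tap water's bicarbonate. Plan provisionally for a pH in the low 4s, although support for that comes from just one product. Check the specification for acidulants, then stir 0.875 g of your lot into 100 mL of plant water, matching your 140 g in 16 litres. Give quality control that solution's measured pH, and confirm it on water melted out of the first batch.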